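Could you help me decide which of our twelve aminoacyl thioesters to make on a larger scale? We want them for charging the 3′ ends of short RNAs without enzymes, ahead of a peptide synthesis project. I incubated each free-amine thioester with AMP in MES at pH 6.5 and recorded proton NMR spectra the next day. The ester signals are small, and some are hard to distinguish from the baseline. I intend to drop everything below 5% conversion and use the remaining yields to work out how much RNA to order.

Repeat the screen with unprotected adenosine before you drop any donor or place the order. Both decisions assume that AMP reacts like the end of RNA, but it is much less reactive. Its phosphate monoester can carry two negative charges, whereas the last residue of RNA is attached through a singly charged diester. The extra charge probably raises the diol's pKa. Plain nucleosides react about as well as diesters, so they give the better forecast. Your present cutoff could discard useful donors.

1. Mix 20 mM adenosine with 200 mM of each free-amine thioester in 0.5–1 M MES at pH 6.5 and room temperature. Use 2 mM adenosine if it will not dissolve.
2. Collect spectra for at least a day. Add the H1′ integrals of the 2′-ester, 3′-ester and bis-ester, and divide by the total for all nucleoside species. A simple alanine thioester should give roughly 20–25%.
3. Check that 2′-deoxyadenosine and 2′,3′-dideoxyadenosine barely react. The exposed 5′-hydroxyl should compete too weakly to need protection.
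4. Include AMP beside adenosine for a few donors. Results from other labs are mixed, so establish how large the penalty is in your hands.
5. Test the promising donors on a labelled RNA annealed to its complement. Pairing suppresses acylation at internal 2′-hydroxyls, which would inflate your estimate of end charging.
6. Resolve the products on a cold denaturing gel near pH 5 to preserve the esters. A control duplex whose labelled strand ends in a 3′-phosphate should give almost none.

Choose the donors for scale-up from the duplex results, because close rankings can change between nucleoside and RNA. Use your intended construct, since overhangs and folds also affect yield. Then divide the amount of charged RNA you need by its measured charged fraction, and add an allowance for handling losses.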